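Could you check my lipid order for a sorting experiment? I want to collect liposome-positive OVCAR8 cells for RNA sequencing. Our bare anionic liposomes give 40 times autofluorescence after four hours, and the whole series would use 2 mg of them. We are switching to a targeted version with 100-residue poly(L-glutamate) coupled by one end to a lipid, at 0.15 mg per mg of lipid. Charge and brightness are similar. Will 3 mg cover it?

Budget about 20 mg, plus pilot material. Densely end-grafted poly(L-glutamate) can cut cell association about tenfold despite similar charge, probably because a hydrated brush blocks the binding that bare liposomes already have.

Expected signal is A + r(S − A), where A is autofluorescence, S is total bare signal and r is relative association. With r = 0.1, yours falls to about five times background, which could leave many cells outside your sorting gate.

That estimate rests on one ovarian line, and rescue by extra dose is an extrapolation, so check before booking the sorter:

1. Run bare liposomes at your usual dose beside grafted ones at 1, 3, 10 and 20 times that dose.
2. Subtract autofluorescence and correct for brightness. Within the linear range, divide grafted signal per dose by the bare value to obtain r.
3. Interpolate a sortable dose, checking viability and wash background.

If the signal plateaus too low, adsorb the polymer over poly(L-arginine), which can raise association about tenfold above bare. Test any substitute graft separately, since lipid-anchored hyaluronan can increase uptake in CD44-rich cells.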